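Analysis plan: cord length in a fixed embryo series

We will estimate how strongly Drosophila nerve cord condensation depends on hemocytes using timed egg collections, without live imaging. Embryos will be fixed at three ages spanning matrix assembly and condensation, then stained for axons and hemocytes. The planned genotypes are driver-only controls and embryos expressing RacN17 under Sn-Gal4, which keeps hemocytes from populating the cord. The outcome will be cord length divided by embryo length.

The primary comparison will be between controls and an added group of hemocyte-free srp^AS embryos. RacN17 alone is insufficient because it leaves cells in the head that can still secrete and signal. This can impair condensation more than removal does, and fixed specimens will record that extra defect just as movies would.

We will accept embryos as cell-free only after checking both head and cord for hemocytes. At each age, we will score about ten embryos per genotype for cell location, relative cord length, gut herniation and cord deformation. Evidence that trapping causes the last two is qualitative, so we will tally them ourselves. Age will be assigned without reference to cord length.

If blocked and cell-free embryos agree, either will serve for this outcome. If cell-free embryos are more impaired, we will investigate escaping cells, action at a distance and side effects of removal. If blocked embryos are more impaired, we will take the estimate from the cell-free group and report it as the combined, possibly biased, effect of losing all hemocyte functions.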